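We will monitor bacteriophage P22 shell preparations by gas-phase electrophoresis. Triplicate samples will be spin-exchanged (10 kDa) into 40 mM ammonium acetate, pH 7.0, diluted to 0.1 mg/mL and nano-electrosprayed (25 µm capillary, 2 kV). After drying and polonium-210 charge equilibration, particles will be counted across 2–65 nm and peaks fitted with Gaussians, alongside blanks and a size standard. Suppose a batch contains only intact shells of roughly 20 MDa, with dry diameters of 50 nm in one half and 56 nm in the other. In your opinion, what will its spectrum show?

After drying and charge equilibration, most charged particles carry a single charge, so the analyser sorts them by their dry size. The two populations differ by 6 nm, or about 11%, while peak widths for uniform shells should be roughly a few nanometres. Both also fall inside the scan range.

The question worth checking is whether shells will share droplets and dry into clumps. At 0.1 mg/mL and 20 MDa, the concentration is about 5 nM, or 3 × 10^12 shells per mL. A nano-electrospray droplet of roughly 150–200 nm holds about 2–4 × 10^-15 mL, so only around one droplet in a hundred contains a shell, and under about 1% of those contain a second. The rare pairs would appear at roughly 63–71 nm, at or beyond the end of the scan, and could neither shift nor create the main peaks. Ammonium acetate is volatile, so it will add essentially no coating after a good exchange.

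A small fraction of the shells will carry two charges and may give weak signals at roughly 35–39 nm unless the software corrects for them. Any dried buffer residue will lie at the low end and appear in the blanks too.

The spectrum should show two distinguishable main peaks centred near 50 and 56 nm, with approximately equal areas and perhaps slight overlap at their bases, well described by two Gaussians.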